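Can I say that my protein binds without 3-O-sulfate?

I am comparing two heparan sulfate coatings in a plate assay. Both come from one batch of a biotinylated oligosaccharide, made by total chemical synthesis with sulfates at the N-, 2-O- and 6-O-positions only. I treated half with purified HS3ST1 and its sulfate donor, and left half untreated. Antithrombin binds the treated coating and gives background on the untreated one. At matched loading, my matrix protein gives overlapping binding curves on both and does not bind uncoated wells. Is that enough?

Yes, go ahead and report that your protein does not need 3-O-sulfate to bind this oligosaccharide. Fit the two curves as you normally would, give the apparent affinities with their uncertainty, and show the uncoated wells alongside them.

This kind of conclusion gets into trouble when the supposedly negative material comes from cells with HS3ST1 knocked out. Cellular heparan sulfate can retain 3-O-sulfated motifs that antithrombin does not recognize, even when no other isoform is detectable by qPCR. A protein whose binding looks unaffected could be holding on to those.

Your starting compound was chemically synthesized without any 3-O-sulfate, and the untreated half never met a sulfotransferase. You know that the group is absent from how the material was made, so the claim does not rest on a negative antithrombin signal. There is no hidden cellular pool to search for by mass spectrometry. Antithrombin simply confirms that the enzyme created binding sites in the treated half. Name the compound in your conclusion, and write up the comparison as it stands.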